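Blue light-harvesting antennae sit loosely on cyanobacterial membranes. When the chelator EDTA is used to detach part of ATP synthase and speed NADPH production, the antennae come off too. In dim light their loss cancels much of the gain, and the response appears to level off.

EDTA is also used to separate ribosomal subunits. Withdrawing magnesium slackens their RNA and frees certain proteins, including the marker RPS10, which then seems not to belong to its subunit. Each treatment reaches past its target and removes something that was really there.

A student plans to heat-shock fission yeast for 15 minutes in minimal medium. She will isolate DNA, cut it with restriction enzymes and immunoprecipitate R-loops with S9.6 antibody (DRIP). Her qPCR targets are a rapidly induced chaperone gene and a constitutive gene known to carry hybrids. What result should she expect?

The structure of interest faces several treatments with nothing securing it, and under those conditions the weakest associations are underestimated most.

| Role | Membranes | Ribosomes | This plan |
|---|---|---|---|
| Treatment | Stripping | Splitting | Extraction and digestion |
| Vulnerable part | Antennae | RPS10 | Possibly induced hybrids |
| Reassuring survivor | Chlorophyll | Ribosomal RNA | Constitutive hybrids |
| False conclusion | Little gain | Not bound | No R-loops on induction |

She may therefore see enrichment only at the control, even if both genes form hybrids.

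In budding yeast, DRIP can miss acutely induced R-loops despite a successful control, probably because they are unstable. In fission yeast this is a suspicion to test. Lost hybrids can't be restored like antennae or traced like a released protein, so she should run crosslinked immunoprecipitation of FLAG-tagged RNase H1 alongside DRIP. A starting point is 1% formaldehyde for 10 minutes at culture temperature, before harvest. A heat-dependent signal above intergenic and induced empty-vector backgrounds, where DRIP stays flat, would indicate that DRIP is missing hybrids.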